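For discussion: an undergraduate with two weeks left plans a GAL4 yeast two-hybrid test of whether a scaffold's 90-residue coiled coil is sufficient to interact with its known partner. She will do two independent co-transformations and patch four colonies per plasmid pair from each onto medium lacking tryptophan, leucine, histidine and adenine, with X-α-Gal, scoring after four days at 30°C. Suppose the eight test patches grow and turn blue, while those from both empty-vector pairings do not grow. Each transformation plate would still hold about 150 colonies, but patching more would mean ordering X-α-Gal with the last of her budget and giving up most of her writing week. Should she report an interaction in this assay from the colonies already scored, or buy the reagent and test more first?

Let's start with what a yeast cell has to do on that plate. It needs both plasmids to manage without tryptophan and leucine, and it must switch on two separate reporters to make histidine and adenine. Turning blue calls on a third. Leaky HIS3 expression can give some background growth, but it would not supply adenine as well. A heavy patch can look alive on stored nutrients, but the controls had the same opportunity and did not grow, and four days is an ordinary scoring time.

Could either fusion turn on the reporters alone? That is a reasonable worry with a coiled coil, and it is exactly what the two empty-vector pairings test. Could those controls have failed just because they lacked a plasmid? As colonies picked from the usual co-transformation selection, they had already grown in a way that required both, so we have little reason to think so.

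Next we should ask whether eight colonies might be a lucky sample. An occasional cell could carry a mutation that activates the reporters, but that would hardly explain eight out of eight across two independent transformations. Had the patches been mixed, or the transformations disagreed, more sampling might have helped. As it is, the remaining colonies received the same plasmids in the same two transformations, so we would mostly be asking the same question again.

We might still wonder whether the coiled coil sticks to other proteins too, or whether a yeast protein bridges the pair. Either would behave the same way in every colony, so another hundred blue patches could not tell us. Those possibilities limit any claim about specificity or direct binding, but they leave a claim about this assay intact.

We can be confident, then, that she should report the result she has. She can write that the 90-residue coiled coil is sufficient to interact with the partner in the GAL4 two-hybrid assay, with all eight colonies from two independent co-transformations positive and both empty-vector pairings negative. She should keep the money and spend the week writing.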